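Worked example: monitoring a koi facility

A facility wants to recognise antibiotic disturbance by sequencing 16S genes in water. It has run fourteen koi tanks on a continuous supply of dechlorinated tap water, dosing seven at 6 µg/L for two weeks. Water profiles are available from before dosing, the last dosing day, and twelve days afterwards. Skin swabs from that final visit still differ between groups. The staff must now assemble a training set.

The final water samples were taken after twelve days of flushing, and the evidence of lasting change comes from skin. These habitats need not keep the same schedule. Water can resemble controls within a week, plausibly because drugs and suspended bacteria are carried away. Borrowing the skin result could therefore mislabel half the positives and encourage false alarms.

Each date must earn its label from the water itself. Using training tanks only, calculate Bray–Curtis dissimilarities at equal depth and test treated against same-day control water by PERMANOVA, permuting tanks. Look for treated-to-control distances above both control-to-control and baseline distances. Remember that R² averages 1/(n−1) by chance, or about 0.11 with ten tanks.

Label baselines and controls undisturbed, and confirmed end-of-dosing samples disturbed. Assign the final samples to "no detectable disturbance" unless excess divergence persists, excluding ambiguous sets. Any early samples added later start as uncertain, because low doses may need two weeks to show.

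These intervals are thinly supported, and skin studies often have greater power. Check that scores rise and fall in held-out tanks.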